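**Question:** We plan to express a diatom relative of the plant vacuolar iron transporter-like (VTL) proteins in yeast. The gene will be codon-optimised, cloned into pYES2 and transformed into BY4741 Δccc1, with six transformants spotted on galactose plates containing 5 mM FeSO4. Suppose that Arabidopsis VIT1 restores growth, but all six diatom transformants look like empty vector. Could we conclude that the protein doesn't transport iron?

**Best answer:** Your six transformants would be six observations of a single genetic background. Growth rescue depends on the host as well as the introduced protein, so a modest activity can be visible in one laboratory lineage and invisible in another. Replicates that share the host will simply agree with each other.

Here the host is BY4741, and the risk is that you would write off a working transporter. VIT1 doesn't protect you, because its success says little about whether something weaker would show.

Some plant VTLs partly rescue Δccc1 in DY150, a W303 derivative, yet give no rescue in BY4741. Nobody knows why, and the evidence is thin, so for a diatom protein this is a suspicion to test.

Request DY150 Δccc1 and its parent, and start there if you can. Spot fivefold dilutions with and without iron, including wild-type, empty-vector and VIT1 controls in that background, and score against the empty-vector mutant. Until you have retested it in DY150, report any negative as "did not complement in BY4741", and call it inconclusive.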